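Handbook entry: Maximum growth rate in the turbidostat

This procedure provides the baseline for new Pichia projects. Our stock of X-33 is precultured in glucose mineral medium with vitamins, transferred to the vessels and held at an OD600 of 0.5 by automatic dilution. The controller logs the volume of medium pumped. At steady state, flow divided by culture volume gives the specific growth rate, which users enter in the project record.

X-33 in mineral medium must rely on its defective His4 (C557G), so even a turbidostat can underestimate its maximum.

1. Add 40 mg/L filter-sterilized L-histidine to the preculture, vessels and reservoir, so that the supply is never interrupted.
2. Double the concentration until the steady dilution rate stops rising, which shows that histidine is sufficient.
3. Log the strain and dose, because the rate depends on both.
4. Run Y-11430 (CBS7435) for wild-type baselines, because X-33 retains over 70 other GS115 mutations that histidine cannot correct.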